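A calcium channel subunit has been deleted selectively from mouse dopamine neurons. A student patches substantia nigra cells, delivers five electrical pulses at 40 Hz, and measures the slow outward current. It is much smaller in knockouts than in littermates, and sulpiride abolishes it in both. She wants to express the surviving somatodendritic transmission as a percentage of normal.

A quick division of knockout by control amplitude would overstate survival. To see why, let D be the normal current due to dopamine neurons and f the fraction surviving. The shocks also recruit norepinephrine axons, which escape the deletion and add a D2 current N. If the currents sum approximately, then

B(control) = D + N, and B(knockout) = fD + N.

Their ratio exceeds f by (1 − f)N/(D + N). Even when N is minor beside D, it can rival fD and make up half the knockout response. Sulpiride blocks both terms, so it cannot separate them.

We must therefore remove N at its source, through the axons' α2 autoreceptors. In each genotype, record a baseline, apply 1 µM UK14,304 for about eight minutes, and average three steady peaks, U. Now U(control) ≈ D and U(knockout) ≈ fD, giving

percentage surviving = 100 × mean U(knockout) / mean U(control),

with means taken across mice. Confirm recovery in 1 µM idazoxan to exclude rundown. This estimates drug-resistant transmission, since suppression may be incomplete and current need not track release linearly.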